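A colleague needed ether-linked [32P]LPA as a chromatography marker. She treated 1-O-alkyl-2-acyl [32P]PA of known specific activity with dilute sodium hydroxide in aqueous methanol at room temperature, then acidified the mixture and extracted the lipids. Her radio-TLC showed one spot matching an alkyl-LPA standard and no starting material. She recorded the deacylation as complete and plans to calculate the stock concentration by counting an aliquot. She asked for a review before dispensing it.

Her reading is sound. A single radioactive spot can mislead when LPA is made with commercial bee venom PLA2, because accompanying phosphatase activity can turn some product into unlabelled monoglyceride. She used mild alkali, however, so there was no enzyme preparation to bring in a phosphatase. These conditions cleave the carboxylic ester while leaving the ether bond and the phosphate monoester intact. Loss of PA with the appearance of alkyl-LPA therefore means what she takes it to mean, and she can finish in the usual way.

1. Dry the extract under nitrogen and dissolve it completely in a measured volume of a suitable chloroform/methanol mixture.

2. Transfer small duplicate aliquots to scintillation vials and let the solvent evaporate, since chloroform quenches. Count them under the conditions used for the starting PA and subtract background.

3. Correct the PA's specific activity to the counting date by multiplying it by 0.5 raised to the power t/14.3, where t is the elapsed time in days. Each product molecule keeps its one phosphate, so this value applies to the LPA.

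4. Divide the aliquot's net counts by that specific activity to obtain moles, and by the aliquot volume to obtain concentration.

5. Multiply by the stock volume and divide by the starting moles of PA if a recovered yield is wanted. This figure already includes ordinary extraction and transfer losses.

6. Dispense the stock, mark it with its concentration and reference date, and store it in the freezer behind suitable shielding.

The released acyl chain will be present as fatty acid or its methyl ester, neither of which matters for a marker located by radioactivity. The preparation can go ahead as planned, with no additional plate or purification.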